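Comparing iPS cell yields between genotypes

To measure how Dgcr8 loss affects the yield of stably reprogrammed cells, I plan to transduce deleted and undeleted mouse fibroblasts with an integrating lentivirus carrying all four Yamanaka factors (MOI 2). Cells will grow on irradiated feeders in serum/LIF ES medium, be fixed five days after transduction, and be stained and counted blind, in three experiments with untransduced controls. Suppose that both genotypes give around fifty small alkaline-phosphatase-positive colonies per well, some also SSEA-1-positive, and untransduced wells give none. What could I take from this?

You could conclude that both genotypes begin responding to the factors and form early colonies at similar frequencies. You could not conclude that they yield similar numbers of stably reprogrammed cells, because day five is too early to measure that.

In mouse fibroblasts grown in serum/LIF, alkaline phosphatase appears within the first few days, and SSEA-1 follows in a subset of cells. Activation of the endogenous pluripotency network, including Nanog and Oct4, and independence from the introduced factors usually take roughly ten days to three weeks. Many cells with the early markers stall, revert or die before then. Your colonies are still being driven by the lentivirus, and fixing them removes the chance to learn which would have finished. The empty untransduced wells show that the colonies depend on transduction, while blinding and repetition make the counts reliable, but neither establishes stability.

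This matters particularly for Dgcr8. Its loss removes canonical microRNAs, including the miR-290 and miR-302 families that support proliferation and the acquisition of pluripotency as reprogramming proceeds. You therefore cannot assume that the same fraction of early colonies will mature in each genotype. Fifty colonies in each could lead to similar final yields, a large deficit, or no stable knockout colonies at all.

Run parallel wells for about three weeks, with a later count to distinguish delay from failure, and score Nanog-positive or endogenous Oct4-reporter colonies per transduced cell plated. Ideally, use a doxycycline-inducible cassette and count the colonies that persist for about a week after withdrawal. With the present vector, pick colonies and confirm that they retain pluripotency markers over passages with the transgene silenced. Genotype the resulting clones to confirm that they are Dgcr8-null, and keep the day-five counts as a separate measure of initiation.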